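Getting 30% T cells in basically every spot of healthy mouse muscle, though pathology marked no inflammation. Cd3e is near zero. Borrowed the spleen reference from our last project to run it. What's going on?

The spleen reference is almost certainly the cause. Deconvolution has to explain each spot using the cell types you supply, and spleen has no myofibers. The muscle signal gets assigned to whichever profiles fit least badly, probably T cells here through shared ribosomal and housekeeping genes. A uniform 30% with almost no Cd3e and clean histology is an artifact, so discard the other fractions from this run too.

To confirm, plot Cd3d, Cd3g, Trac and Ptprc beside Acta1, Ckm and Myh4 in the raw counts. Cd3e alone can drop out, but that many T cells would show up across the panel.

Then set up the rerun like this:

- Use a healthy mouse skeletal muscle reference, ideally matched for muscle and age. Single-nucleus or combined cell and nucleus data work best, because mature fibers are largely lost from single-cell preparations.
- Include myonuclei of the relevant fiber types, fibro-adipogenic progenitors, satellite cells, endothelium, mural cells, tenocytes, Schwann cells and macrophages. Keep T cells as well, so a low estimate means something.
- Aim for roughly 100 or more cells per type, merging sparse subtypes.
- Supply raw counts, remove mitochondrial and ribosomal protein genes, and check that muscle markers survive gene filtering.
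- Use a method that models platform differences, such as cell2location or RCTD in full mode.

You should see myofibers dominating nearly everywhere, with T cells close to zero. Read those fractions as approximate shares of RNA, since fibers are huge and multinucleated.

If T cells stay high, check the new reference's T cell cluster for ambient muscle RNA or doublets, then clean it and refit. If you can't find a suitable reference, use marker scores or a reference-free method such as STdeconvolve, though neither will reliably quantify rare T cells. Try one section before rerunning the whole set.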